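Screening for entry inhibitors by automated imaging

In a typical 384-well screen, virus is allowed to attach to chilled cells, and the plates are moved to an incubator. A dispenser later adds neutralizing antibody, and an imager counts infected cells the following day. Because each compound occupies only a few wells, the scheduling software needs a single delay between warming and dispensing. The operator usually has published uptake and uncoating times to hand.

Choose the delay from a vehicle-only curve made with the screen's own virus, cells and antibody conditions. Dispense at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, widening the range if necessary. Confirm almost complete neutralization at zero, then interpolate where infected-cell counts reach half their no-antibody value.

Uncoating times set no upper limit. Astrovirus 1 can need two hours to half-escape serum, more than double its genome release half-time, whereas metapneumovirus can need only minutes. Dispensing too soon empties the controls, and dispensing too late hides delays.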